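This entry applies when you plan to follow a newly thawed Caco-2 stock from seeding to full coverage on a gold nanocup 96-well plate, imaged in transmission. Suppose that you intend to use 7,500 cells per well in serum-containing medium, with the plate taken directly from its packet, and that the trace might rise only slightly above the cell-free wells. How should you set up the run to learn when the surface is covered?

Address the surface and the cell number before blaming the stock or the reader. Leaving the gold bare seems sensible for a sensor that responds only near its surface, but Caco-2 cells attach better and give more signal on polyethyleneimine (PEI). PEI also outperforms poly-L-lysine and collagen IV when all are applied at 100 µg/mL. The extra signal probably arises because more cell material lies near the gold. Light seeding adds to the trouble, since 5,000–10,000 cells per well give sparse signals.

1. Coat the wells with 50 µL of PEI at 100 µg/mL for two hours at 37°C, and treat the blanks identically. The signal saturates and is most consistent at this concentration, so there is no signal to gain by going up to 1,000 µg/mL.
2. Wash two times with sterile water. Any PEI left in solution is toxic to the cells.
3. Dispense 100 µL of a suspension of 200,000 cells per mL. The resulting 20,000 cells per well give a stronger, stable signal. Whether still more would help is an open question.
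4. Take a reading every 15 minutes and an image every hour for 72 hours. Correct each image by subtracting the mean red-channel intensity of the areas without cells.
5. Expect the trace to level off near 72 hours, and use the images to verify that the surface is covered. Do not take this as proof of tight junctions.

Laboratories do not all get the same result, so use the first plate to measure the benefit in your own hands. Lay out bare gold, PEI and your customary coating at both 10,000 and 20,000 cells, with three wells of each, making 18 wells plus blanks. Follow blank-corrected signal, coverage and viability for 48 hours. When PEI gives more signal and more coverage with healthy cells, make it the standard preparation.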